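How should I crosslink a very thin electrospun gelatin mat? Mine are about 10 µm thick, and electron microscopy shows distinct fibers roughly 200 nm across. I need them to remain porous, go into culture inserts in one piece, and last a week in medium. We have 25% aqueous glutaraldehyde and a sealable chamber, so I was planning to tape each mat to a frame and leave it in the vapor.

Framing helps handling, but that vapor is humid enough to swell and fuse bare gelatin. Instead, spin about 175 µm of polyvinylpyrrolidone (PVP) fibers, then your gelatin directly on top. In a fume hood, enclose both over 25% glutaraldehyde for 90 minutes at room temperature. The PVP collapses into a film, apparently taking up the moisture, while the gelatin keeps its diameter and open pores. Clamp the stack dry, dissolve the PVP in water, then quench with glycine and wash. Evidence is limited, so image an unbacked control alongside it.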